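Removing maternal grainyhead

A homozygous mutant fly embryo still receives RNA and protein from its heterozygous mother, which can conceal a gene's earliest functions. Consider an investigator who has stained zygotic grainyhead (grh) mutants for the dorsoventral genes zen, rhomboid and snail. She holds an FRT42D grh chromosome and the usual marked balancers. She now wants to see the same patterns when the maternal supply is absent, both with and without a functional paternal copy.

Germline clones are ordinarily selected with ovoD, but the common 2R FRT ovoD chromosome is lethal over grh alleles. Its transgene probably interrupts grh, a conclusion drawn from genetics without mapping. For any new gene, cross the balanced stocks without heat shock. If about a third of adults lack the balancer, ovoD remains the easier choice. If that class is missing with independent alleles, mark the clones with GFP, as follows for grh.

1. Mate hsFLP; FRT42D grh/CyO virgins with FRT42D ubi-GFP males.
2. Induce recombination in the larvae, starting with one to two hours at 37°C on each of two consecutive days. Avoid X-rays, which are suspected of disturbing patterning.
3. Keep virgin daughters that lack CyO.
4. Supply GFP-free mates. Wild-type males reveal maternal loss alone, whereas heterozygous males make half the clone-derived embryos zygotically mutant too.
5. Using GFP and non-GFP stocks as standards, pick the nonfluorescent embryos by hand, and only then fix them. A heterozygous germline puts GFP into every egg, so its absence identifies a mutant clone.
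6. Combine probes in one hybridization to spare embryos.

Most eggs will fluoresce, because nothing removes nonrecombinant germlines. Estimate the workload from a pilot:

Embryos to screen = target / (GFP-negative fraction × fraction recovered at the right stage).

Take particular care over zygotic genotype. A paternal CyO, ftz-lacZ balancer should stain half the embryos, yet it may go undetected without maternal grh, perhaps because Grh promotes ftz expression. Equating missing stripes with zygotic loss can overcount nulls as much as twofold. When too few stain, validate another marker or state that the genotype is unknown.

Finally, verify that unshocked mothers lay essentially only fluorescent eggs. Check for second-site effects with deficiency-carrying fathers and clones of an independent allele, as paternal tests alone miss linked maternal-effect mutations. Match stages closely and describe the whole range of phenotypes.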